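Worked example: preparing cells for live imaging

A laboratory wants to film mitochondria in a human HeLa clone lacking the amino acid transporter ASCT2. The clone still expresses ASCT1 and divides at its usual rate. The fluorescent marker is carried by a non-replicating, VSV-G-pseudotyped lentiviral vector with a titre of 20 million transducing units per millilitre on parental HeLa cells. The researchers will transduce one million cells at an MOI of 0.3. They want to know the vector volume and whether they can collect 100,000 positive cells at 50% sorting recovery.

Before applying a titre to a knockout, ask whether the deleted protein is the envelope's main receptor. When it is, a listed alternative may be a poor substitute. For example, human cells left with only ASCT1 can be a thousandfold less permissive to BaEV-pseudotyped vectors, even though ASCT1 supports strong cell fusion. That situation calls for a pilot on the exact clone or a different envelope.

Here the envelope is VSV-G, which enters through the LDL receptor family and needs neither transporter. The parental titre is therefore a sound basis for the ordinary calculation.

The required volume is cell number × MOI ÷ titre, or 1,000,000 × 0.3 ÷ 20,000,000 = 0.015 mL. The expected positive fraction is f = 1 − exp(−0.3), or about 0.26. Sorter input is yield ÷ (f × recovery), which comes to about 770,000 cells.

The researchers should add 15 µL of vector, allow about three days for expression, and sort against an untransduced control. The culture, which will have grown meanwhile, should provide enough cells.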